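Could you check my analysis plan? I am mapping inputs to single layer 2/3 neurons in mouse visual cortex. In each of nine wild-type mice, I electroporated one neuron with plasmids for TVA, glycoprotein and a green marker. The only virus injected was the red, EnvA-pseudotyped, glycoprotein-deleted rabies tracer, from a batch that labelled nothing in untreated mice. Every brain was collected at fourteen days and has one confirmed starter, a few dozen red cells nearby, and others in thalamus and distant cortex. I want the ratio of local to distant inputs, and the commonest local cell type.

You can analyse these counts directly.

Local counts from a single starter need correcting when a Cre-dependent helper virus has been injected into the surrounding tissue. Such a helper can leak enough TVA without Cre to admit the tracer, while leaving too little tag to stain. The resulting cells resemble nearby inputs, so their number has to be measured in no-Cre animals and subtracted.

You delivered TVA by electroporating one neuron. Its neighbours never received a helper, so they have no construct to leak. Your untreated mice also address the separate possibility of tracer entering cells without TVA. There is therefore no helper background to subtract, and you can proceed as follows.

1. Fix an anatomical boundary for the local region, and use the same boundary and section sampling in every brain.
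2. Count red, green-negative cells inside it as L, leaving out the starter. Count red cells in the distant regions as D.
3. Tabulate both counts for each mouse, and calculate the overall ratio as mean L divided by mean D.
4. For an approximate interval, draw nine mice with replacement, keeping each animal's counts together, and recalculate the ratio. Repeat this a few thousand times and take the middle 95% of the values.
5. Classify the local cells by layer, shape or marker staining. For each type with count C, calculate C/L in every brain, and check whether the same type leads across animals.
6. Report the individual counts, the ratio with its interval, the cell type fractions and the survival time.

When you write this up, describe the results as proportions of labelled inputs. Rabies tracing reaches a small and possibly biased fraction of a neuron's partners, so the ratio need not equal that of all its connections.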